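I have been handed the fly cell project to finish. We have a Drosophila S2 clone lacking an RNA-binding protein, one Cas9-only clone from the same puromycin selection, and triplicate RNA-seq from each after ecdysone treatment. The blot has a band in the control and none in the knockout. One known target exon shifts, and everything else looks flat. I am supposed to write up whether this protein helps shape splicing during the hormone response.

Before I write anything, I need to know how much protein that band represents. The original S2 stock isn't on the blot. A clone can come through selection with a small share of its starting level and still look healthy. If ours kept a quarter, a linear shift of 20 percentage points would appear as five, and an exon needing half the normal dose might not move. My triplicates would all agree, since they share one clone.

So the blot comes first. I'll treat the parental stock, the knockout and several control clones with ecdysone together, then run them beside parental lysate at 100%, 50%, 25% and 12.5%. I need a loading stain and an ecdysone-induced marker so that I don't mistake a poor hormone response for low expression.

Next I'll sequence controls that come close to parental, along with the parental cells themselves. For each event I'll calculate spliced/(spliced + unspliced) at comparable depth, using included/(included + skipped) for cassette exons. Raw junction counts would also track hormone-driven transcription.

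Doesn't the shifted exon vouch for our control? It may simply need very little protein. I'll check several established targets by RT-PCR.

Then I'll put the protein back into the knockout in steps up to the parental amount. If the parental cells differ from both clones, this should separate dosage from other clonal changes. A short RNAi treatment of parental cells will address adaptation during selection.

I don't know that our clone is low. Evidence for such losses is thin, and compensation by another factor could also flatten the results. If the control matches parental, known targets respond and RNAi agrees, I can report little influence on the remaining events under these conditions. Today I can only write: "Most events did not differ detectably between these clones. Regulation at parental protein levels remains possible."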